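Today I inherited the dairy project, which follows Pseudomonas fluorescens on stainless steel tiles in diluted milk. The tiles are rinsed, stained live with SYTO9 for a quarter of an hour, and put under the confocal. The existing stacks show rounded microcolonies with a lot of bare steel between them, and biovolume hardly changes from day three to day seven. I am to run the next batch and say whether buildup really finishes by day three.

I can only read that flat line as stalled growth if the microcolonies light up all the way through. Otherwise I am measuring their skins while cells pile up inside. The bare steel does not reassure me, because the cells are concentrated in exactly the places that dye may struggle to enter.

I will start by reslicing each day's largest colonies in XZ and YZ. For the new batch, I will lengthen staining on the oldest tiles until the centres stop getting brighter, with a sterile tile to check background.

I also need a measurement that does not depend on staining intact colonies. I will use tiles that separate into halves, image one half, and sonicate, scrape and rinse the other for cell counts and intracellular ATP per square centimetre.

Rising counts and ATP alongside hollow colonies would mean that buildup continues and my biovolume is only a minimum. Solid colonies with steady counts and ATP would support the plateau. I cannot borrow a correction factor from another biofilm, since cells and matrix vary independently.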